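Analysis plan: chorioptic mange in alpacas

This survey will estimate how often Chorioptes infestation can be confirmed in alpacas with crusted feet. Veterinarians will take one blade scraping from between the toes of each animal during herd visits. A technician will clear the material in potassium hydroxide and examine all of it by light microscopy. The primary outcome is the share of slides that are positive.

Scoring only intact specimens would miss slides where cutting or hatching has left just remnants. Readers trained on reference photographs will therefore log mite fragments (detached legs, mouthparts or body sections) and shell fragments (split shells, halves, slivers or scraps) separately from whole mites and eggs. Ambiguous pieces will be photographed and read again, and those not attributable to Chorioptes will be listed as unidentified.

Positivity will equal slides with any accepted finding divided by slides read. Because the gain is uncertain for this mite, we will also report it without fragments, and without slivers and scraps alone.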